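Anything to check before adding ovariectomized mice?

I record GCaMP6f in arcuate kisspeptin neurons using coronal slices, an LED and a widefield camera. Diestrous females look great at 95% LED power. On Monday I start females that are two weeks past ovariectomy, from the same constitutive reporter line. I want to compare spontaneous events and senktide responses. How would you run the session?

Most people would carry the diestrous settings over, and that risks saturating the camera when senktide arrives. Expect these cells to glow several times more brightly at rest once the ovaries are gone. That can happen with your promoter, with no apparent gain in indicator protein and with no rise in event rate. They also tend to respond harder to senktide.

The step that matters most is a trial run with your strongest stimulus in both kinds of tissue. The evidence comes from a single laboratory, so let your rig tell you how much dimming you need.

If resting brightness interests you, take an image of every slice at a shared, unsaturated setting first. Then, if the movies need different settings, change only the LED. Match the resting histograms, starting with the 90th percentile under roughly 30% of the camera's range, and measure the light delivered. Confirm that peaks stay on scale and bleaching is comparable.

Report events as (F − F0)/F0, where F0 is resting fluorescence, remembering that a larger F0 makes the same rise look smaller.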